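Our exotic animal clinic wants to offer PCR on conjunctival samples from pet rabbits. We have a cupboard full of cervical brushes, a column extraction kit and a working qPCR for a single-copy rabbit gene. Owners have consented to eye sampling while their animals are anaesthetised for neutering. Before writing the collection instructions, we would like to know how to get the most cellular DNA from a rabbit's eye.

A Ct reflects only the DNA that completes a journey. The device must reach the mucosa, loosen cells, carry them away and give them up in the extraction tube. Stiff bristles mainly assist the loosening, so roughness predicts yield poorly. In healthy cats, a small flocked swab can be expected to deliver around fivefold more DNA than a cervical brush. That makes it the first candidate for rabbits, although the advantage may differ between species.

Write the recovered DNA as A × F, where A belongs to the animal and F to the device. With amplification efficiency E, Ct equals a constant minus log(A × F)/log(1 + E). Subtracting two Cts from the same rabbit cancels both the constant and A, leaving F(swab)/F(brush) = (1 + E)^(brush Ct − swab Ct). The procedure follows from this.

1. Plan on 8 × (SD/difference)² + 2 rabbits for 80% power, where SD describes the paired differences. Assuming an SD of 2 cycles, detecting one cycle takes 34.
2. Recruit spares, because you must exclude rabbits that test positive for the infection or have inflamed eyes. Inflammatory cells contribute host DNA of their own.
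3. Toss a coin to assign the swab to one eye, and brush the other.
4. Store and extract both exactly as you will clinical samples, since release is part of F.
5. Run the host assay in duplicate, with a standard curve to obtain E, which is 1 for perfect doubling. Check for inhibition by confirming that tenfold dilution adds about 3.3 cycles with each device.
6. Subtract each rabbit's mean swab Ct from its mean brush Ct. Check the differences for normality, apply a paired t-test and convert their mean to a yield ratio.

Choose by those differences, even if the raw Ct ranges overlap. They tell you about DNA recovery, while diagnostic sensitivity needs its own comparison in infected rabbits.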